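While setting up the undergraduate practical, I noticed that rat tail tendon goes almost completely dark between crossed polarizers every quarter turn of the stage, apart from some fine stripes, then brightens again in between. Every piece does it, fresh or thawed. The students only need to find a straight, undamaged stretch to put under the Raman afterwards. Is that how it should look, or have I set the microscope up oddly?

That is exactly how it should look, and your microscope is set up correctly. Tendon is birefringent because its collagen is so well aligned, so it goes dark whenever its axis lies along either polarizer, every 90°, and is brightest at 45°. The fine stripes are crimp, the natural waviness of the fibers, which leaves short segments tilted away from the dark position. Regular crimp is a good sign that the tendon hasn't been overstretched.

For the students, I'd suggest this routine:

- Mount a thin fascicle in phosphate-buffered saline, handling only the ends and straightening it without pulling.
- Turn it to the brightest position and find a stretch of even width, without kinks, fraying or forceps marks.
- Rotate by 45° and check that the whole stretch darkens together, apart from the stripes. Avoid patches that stay bright or stay dark through a full turn.
- Mark the position and fiber direction on the slide so that they are easy to find under the Raman.

Keep the pieces wet while students wait, since drying changes both the appearance and the spectrum. If you have a spare piece, let them pull it gently and watch the stripes vanish and return on release, which shows the crimp straightening.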